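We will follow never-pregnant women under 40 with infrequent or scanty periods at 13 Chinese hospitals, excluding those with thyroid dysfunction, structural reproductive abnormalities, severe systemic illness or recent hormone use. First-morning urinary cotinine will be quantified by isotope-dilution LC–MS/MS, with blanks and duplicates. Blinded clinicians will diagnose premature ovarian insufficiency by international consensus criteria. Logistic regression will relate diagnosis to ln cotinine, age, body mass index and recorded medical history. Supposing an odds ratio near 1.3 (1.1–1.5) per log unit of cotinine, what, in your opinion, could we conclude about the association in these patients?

You could conclude that, among these patients, higher urinary cotinine is associated with modestly higher odds of premature ovarian insufficiency, after adjustment for age, body mass index and recorded history. Each 2.7-fold increase in cotinine corresponds to about 30% higher odds, with roughly 10–50% compatible with the data. That is about 20% per doubling.

The measurements support this reading. Isotope-dilution LC–MS/MS is specific and sensitive enough to capture passive as well as active tobacco exposure, and it avoids reliance on self-report. Blinded diagnosis against common criteria keeps knowledge of exposure from influencing the outcome, while the exclusions remove several competing causes of menstrual disturbance.

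Urine concentration varies between women, so one might ask whether dilution could produce the result. To do so, it would have to be systematically different in women with ovarian insufficiency, and there is little reason to expect that. First-morning collection limits the variation to perhaps a few-fold, whereas cotinine spans orders of magnitude between unexposed women and smokers. The remaining noise would tend to weaken the association slightly.

The comparison is with other women presenting with infrequent or scanty periods, which is the population you asked about. As an observational estimate, it does not by itself establish causation, but it is reasonable evidence that greater recent nicotine exposure goes with a higher likelihood of this diagnosis in that group.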